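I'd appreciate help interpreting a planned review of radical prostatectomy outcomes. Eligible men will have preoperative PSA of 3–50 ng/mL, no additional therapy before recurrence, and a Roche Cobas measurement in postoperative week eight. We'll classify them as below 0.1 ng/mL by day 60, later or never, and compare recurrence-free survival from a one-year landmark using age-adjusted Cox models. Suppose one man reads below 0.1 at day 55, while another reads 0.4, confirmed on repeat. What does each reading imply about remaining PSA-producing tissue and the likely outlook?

PSA is made almost entirely by prostatic epithelium, benign or malignant. Once the gland is removed, circulating PSA clears with a half-life of roughly two to three days, so what remains after washout reflects continuing production.

Could a man with a high starting value still be clearing it in week eight? Falling from your maximum of 50 ng/mL to 0.1 takes about nine half-lives, or roughly 18 to 27 days. By day 55, at least 18 or so have passed, leaving around 0.0002 ng/mL at most. Leftover preoperative PSA therefore cannot explain 0.4, and both readings can be taken at face value.

The man below 0.1 has had the expected response, with no evidence of remaining PSA-producing tissue at that threshold. He belongs in your day-60 group and has the more favourable outlook. Microscopic disease can still emerge later, so he needs routine surveillance, with his individual risk depending on grade, stage and margins.

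The man with a confirmed 0.4 has persistent PSA, meaning that PSA-producing tissue remains. Retained benign glands can contribute a little, but at this level residual cancer, local or metastatic, is more likely. He will fall in your later or never group, most likely never without treatment. He faces a substantially higher risk of progression and would ordinarily be assessed for restaging and salvage therapy.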